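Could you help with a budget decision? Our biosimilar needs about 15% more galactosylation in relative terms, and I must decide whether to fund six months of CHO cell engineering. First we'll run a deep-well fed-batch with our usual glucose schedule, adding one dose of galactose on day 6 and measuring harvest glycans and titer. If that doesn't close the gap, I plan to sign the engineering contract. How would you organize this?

Before signing, also test galactose in place of glucose. An extra dose over full glucose can barely register, whereas high replacement can raise galactosylation in plates by roughly a quarter relative to control. Labs see differing results, so compare both against glucose alone in your clone, with replicates. At each sugar feed, swap 83.3% of the glucose for galactose, halving that fraction in further arms. Measure titer, and confirm any success in bioreactors. Fund the engineering only if neither regimen closes the gap at acceptable yield.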